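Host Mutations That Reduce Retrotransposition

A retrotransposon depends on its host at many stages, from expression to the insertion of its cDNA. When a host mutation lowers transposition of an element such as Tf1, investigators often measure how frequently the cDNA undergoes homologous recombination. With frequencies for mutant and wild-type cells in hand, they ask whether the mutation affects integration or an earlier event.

Compare the host mutant with stable, catalytically dead integrase in a normal host. Average several active-site mutants to obtain B, then calculate R/B, where R is the host mutant's recombination and both are fractions of wild type. Ratios near one identify late-step candidates.

An integrase frameshift misleads because it removes a protein that promotes recombination without catalysis. For Tf1, B is roughly two-thirds, while frameshifts give under half. A mutant matching the frameshift is about a third short and cannot be considered integration-specific. Evidence covers few alleles of one element, so validate your own controls.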